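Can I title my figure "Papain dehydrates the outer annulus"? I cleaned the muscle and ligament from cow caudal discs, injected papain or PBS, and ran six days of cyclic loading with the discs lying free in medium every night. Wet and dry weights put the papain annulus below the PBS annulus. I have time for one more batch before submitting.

Those nights lying stripped and unloaded in medium may have swollen your PBS annulus, making papain tissue look dry at its native water content. Labs do not consistently see this, so test it in your next batch.

Randomize each cow's discs among PBS, papain and immediate day 0 sampling, washing them identically. Compare outer annulus water within animals. Keep your title only if papain falls below day 0. If PBS rises and the papain-minus-fresh interval fits a margin chosen beforehand, report that papain discs lacked the controls' swelling.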